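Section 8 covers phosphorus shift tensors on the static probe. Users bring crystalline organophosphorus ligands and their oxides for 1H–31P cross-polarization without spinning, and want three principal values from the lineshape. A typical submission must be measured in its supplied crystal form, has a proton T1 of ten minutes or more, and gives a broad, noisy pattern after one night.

Fitting that first spectrum can misplace the outer principal values, because the pattern's weak edges disappear into noise. Speed up proton relaxation before fitting.

1. Record a powder diffractogram and retain untreated solid. This procedure has a narrow evidence base, and solvates, metastable forms and easily amorphized solids may not survive. Exclude compounds that react with copper(II), including free phosphines.
2. Weigh out 219/M mg of anhydrous CuCl2 per 100 mg, where M is the molar mass in g/mol. This supplies 1.6 mol% of paramagnetic relaxant.
3. Ball-mill the two together, dry, for 30 minutes at 30 Hz. This is the decisive step, since it can reduce T1 from many minutes to the order of a second without the recrystallization that might change the form.
4. Repeat the diffractogram, because a new phase or amorphous material would have different tensors. If either appears, reduce the milling intensity on another portion.
5. Measure saturation recovery over 0.01–30 s and at several much longer times, which expose underdoped powder.
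6. Acquire at intervals of 1.3 T1, which gives the best sensitivity per hour.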